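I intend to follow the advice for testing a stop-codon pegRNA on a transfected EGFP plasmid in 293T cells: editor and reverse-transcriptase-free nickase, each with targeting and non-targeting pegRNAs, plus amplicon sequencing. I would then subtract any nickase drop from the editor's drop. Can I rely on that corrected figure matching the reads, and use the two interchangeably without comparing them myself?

Keep the design, but don't assume they will match. A targeted nickase gives modestly less reporter protein than a non-targeted editor, with similar mRNA, and that is just one possible reason protein loss can exceed sequenced editing. Another is that reads include plasmids that were never expressed or edited, which subtraction cannot fix. Use your four groups to learn whether you have background and whether it follows the guide or the plasmid swap. Then present protein reduction and sequencing side by side, calling only the indel-free edited fraction of mapped reads efficiency.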